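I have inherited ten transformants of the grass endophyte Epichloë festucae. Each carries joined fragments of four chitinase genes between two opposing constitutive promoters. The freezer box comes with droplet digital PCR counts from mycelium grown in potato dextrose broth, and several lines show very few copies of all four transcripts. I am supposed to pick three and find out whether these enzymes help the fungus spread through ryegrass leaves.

What I need is the knockdown inside ryegrass. Droplet counts are precise, but these describe broth. Although the promoters are constitutive, a target could recover or overshoot wild type in the plant, perhaps through regulation among family members. Adding grass extract would not settle it. The evidence comes from a few pathogens, so I must check whether my endophyte behaves this way.

I will follow wild type in ryegrass to find early and established stages covering each gene's induction. Before discarding anything, I will inoculate plants with all ten lines, wild type and empty vector, using at least three biological replicates.

I will count each target and untargeted paralog, placing primers outside the inserted fragments. For each, I will divide its concentration by the geometric mean of stable, fungus-specific references, then divide by the corresponding wild-type ratio in ryegrass at that stage.

Those values decide my picks, gene by gene. If one gene always escapes, I must redesign or narrow the claim. During the spread experiment, I will measure again and require independent lines to agree.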